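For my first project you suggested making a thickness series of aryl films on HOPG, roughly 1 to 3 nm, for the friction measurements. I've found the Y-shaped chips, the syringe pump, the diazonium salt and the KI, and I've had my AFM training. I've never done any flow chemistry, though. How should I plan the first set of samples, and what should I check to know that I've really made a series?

Find a good flow rate, then vary only the grafting time, keeping the concentrations, flow and measuring position fixed. Treat the first round as a calibration, because growth slows sharply after the first layer and depends on the salt.

Begin by practising with water and food dye on a spare piece of HOPG. You want no leaks or bubbles and a steady boundary between the streams. They mix only by diffusion, so expect a grafted stripe near that boundary, with thickness varying across and along it.

For the real runs, I'd start with fresh, filtered solutions of about 10 mM each, and a residence time (channel volume divided by total flow) near 0.2 seconds. Fast flow gives thin films, but slow flow can too, probably because iodine builds up and traps the aryl radicals. The optimum depends on the chip, so compare five minute runs at that flow, a fifth of it and five times it, and keep whichever gives the thickest film.

Cleave the HOPG just before assembly, fill the chip with water, and start timing when the reagents reach the junction. For the series, try 1, 5, 30 and 120 minutes, with syringes large enough to last, plus a blank with no diazonium. Flush promptly with water, then rinse the sample with acetonitrile and dry it with nitrogen. Keep the diazonium solution cold and dark, and wipe up spills wet, because dried residues can be explosive.

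Measure every sample at the same distance from the junction, in the middle of the stripe. Scrape a small window through the film in contact mode, using a force that leaves bare HOPG undamaged, then image it in tapping mode to get the depth. Do three windows per sample, away from graphite steps. A Raman D band near 1350 cm⁻¹ supports covalent attachment, but doesn't measure thickness.

Next, choose times giving roughly 1, 2 and 3 nm and make each three times, on different days. You have a series if the gaps clearly exceed the scatter between repeats and the films are continuous, with similar roughness. If they all come out alike, fix the time and vary the diazonium from about 0.2 to 10 mM instead.

Save a separate tip for friction, since scraping blunts and contaminates it. Do bring me the first AFM images before you make the repeats.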